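Hamster cells with no human EGFR can still admit a trickle of particles aimed at that receptor, probably because the targeting antibody recognises the hamster's own version. Anyone who treats these cells as empty will overestimate nonspecific delivery.

I have also been reading about inbred fly stocks whose eggs hatch poorly before any mutation is introduced. Used as the only control, such a stock makes a harmful maternal mutation look harmless. In both cases, a familiar stock is assumed to add nothing to the readout, and it adds something.

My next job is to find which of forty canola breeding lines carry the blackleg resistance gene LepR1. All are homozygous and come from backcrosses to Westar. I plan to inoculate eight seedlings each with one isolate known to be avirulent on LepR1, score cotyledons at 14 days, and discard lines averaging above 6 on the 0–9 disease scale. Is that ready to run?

I too am assuming that a stock is neutral. Westar is my hamster cell or inbred fly, and whatever it contributes to the lesions will be read as the presence or absence of my gene. The flies are the closer match, since a real genetic difference disappears when both groups do badly. I could throw away true carriers.

Neither parallel tells me the size of the effect, or its mechanism, which is unknown. But a Westar-derived background can weaken LepR1 until avirulent isolates score 7 or 8, against 3 or 4 in Topas. Other avirulent isolates still score near 3, so success with one vouches for no other.

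Before screening, I will run my isolate, several other avirulent ones and a virulent one on known LepR1 carriers in both backgrounds. I will score about 32 lesions per combination at 10 and 14 days, requiring both susceptible parents to exceed about 8 by the end. If my isolate is restricted only on the Topas carrier, it cannot sort my lines. High scorers stay unresolved, and I keep their seed.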